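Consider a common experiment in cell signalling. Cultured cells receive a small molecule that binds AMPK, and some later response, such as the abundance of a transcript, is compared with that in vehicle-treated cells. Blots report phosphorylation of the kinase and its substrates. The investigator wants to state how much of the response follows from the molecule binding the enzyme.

Start with the two ways the response can arise. Binding stimulates AMPK allosterically. Some activators, at higher concentrations, also impair mitochondria, so AMP rises and promotes Thr172 phosphorylation. As rough bookkeeping at concentration c:

Observed change(c) = allosteric contribution(c) + additional stress contribution(c).

Deleting AMPK removes its signalling from both terms, so it cannot isolate the first. Concentration can, because the first term levels off as binding saturates, while the second may only then begin growing. Excess drug thus adds mostly ambiguity.

Substrate phosphorylation reports activation by either route, whereas climbing Thr172 phosphorylation warns of the second. It follows that one should titrate from about 0.1 to 10 µM under the real experimental conditions, with phenformin as a stress comparator, and take the lowest concentration yielding strong phospho-ACC and phospho-raptor with nearly basal Thr172. For MK-8722, expect about 1 µM or less, although that estimate has a narrow evidence base.

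The warning is imperfect, because binding can itself protect Thr172 from phosphatases. Comparing wild-type γ1 with the AMP-insensitive R299G mutant tests it: the AMP-driven portion should diminish while the allosteric portion remains.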